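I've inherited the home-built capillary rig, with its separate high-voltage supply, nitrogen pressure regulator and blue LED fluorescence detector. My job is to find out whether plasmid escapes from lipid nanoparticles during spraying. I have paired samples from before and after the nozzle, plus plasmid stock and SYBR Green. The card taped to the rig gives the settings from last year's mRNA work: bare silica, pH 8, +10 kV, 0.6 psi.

Those settings could hide a leak. Free mRNA resolves that way, but free plasmid moves with stained DNA particles, and a different detector won't change that. I need to suppress electroosmotic flow with a neutral coating and reverse the supply, starting near −10 kV with 0.6 psi forward. Escaped DNA should then arrive well before the particles. The evidence is slim and my geometry may differ, so I'll tune voltage against pressure and confirm that spiked plasmid raises the early peak proportionally. Then I'll measure each pair against matrix-matched standards.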